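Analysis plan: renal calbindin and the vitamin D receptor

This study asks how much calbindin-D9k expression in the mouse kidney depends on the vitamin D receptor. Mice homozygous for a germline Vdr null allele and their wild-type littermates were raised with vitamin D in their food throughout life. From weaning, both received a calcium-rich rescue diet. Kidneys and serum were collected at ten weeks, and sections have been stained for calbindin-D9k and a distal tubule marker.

The genotypes will be compared directly on their existing diet. Lifelong ligand intake complicates such comparisons when a receptor is deleted after it has induced its target, because lingering expression can pass for receptor independence. Those experiments call for withholding the ligand until deletion is complete. These mice inherited the null allele and never had a functional receptor, so no earlier receptor-driven expression can remain.

An observer blind to genotype will measure the percentage of marker-positive tubule area that stains for calbindin, scoring strong and weak signal separately with fixed thresholds. Sections processed without primary antibody will define background. Each mouse will contribute one averaged value per score.

Fractional loss will be calculated as 1 − (null mean / wild-type mean), with a confidence interval from resampling mice. Genotypes will be reconfirmed, and serum calcium will be checked because disturbed mineral balance could affect expression indirectly.

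Specific staining that remains in null kidneys will be read as expression that does not require the receptor. Conclusions will apply to lifelong, whole-body receptor loss.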